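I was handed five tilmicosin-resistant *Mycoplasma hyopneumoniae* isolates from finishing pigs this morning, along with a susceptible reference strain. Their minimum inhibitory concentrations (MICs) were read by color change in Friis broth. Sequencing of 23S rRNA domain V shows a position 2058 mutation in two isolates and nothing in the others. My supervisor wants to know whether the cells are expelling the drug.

I can compare MICs with and without reserpine to block the pumps, but the dose will decide whether that means anything. The usual 20 µg/mL, although used in *M. hominis*, holds back this species on its own. My endpoint is acid production, so a sluggish culture could pass for restored susceptibility. I cannot assume 10 µg/mL is harmless either. I will plan around 5 µg/mL, which can leave growth intact and still bring some macrolide MICs down several hundredfold.

Support for that dose comes from a single laboratory lineage, and mine are field isolates, so tolerance comes first.

1. I will incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, with DMSO matched and no tilmicosin.
2. When the control turns, at around 48 hours, I will take the highest dose that turns with it. Late means failed. If 5 fails, I will go lower.
3. For the reference and representative resistant isolates, I will count colonies on drug-free agar every 24 hours for 96 hours. The curves with and without reserpine must overlap.
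4. Assuming I settle on 5, I will dilute a 1 mg/mL DMSO stock 1:100 in medium and put 100 µL into each 200 µL well, giving 0.5% DMSO. Each isolate gets paired tilmicosin series, plus reserpine-only and solvent-only wells.
5. I will divide the MIC without reserpine by the MIC with it, and treat a repeatable ratio of four or more as support for efflux.

If I am pressed for time, the MICs at 5 µg/mL can run alongside the growth checks.

The isolates lacking mutations might become nearly susceptible. The 2058 mutants may move only two- to fourfold, or not at all, and one that stays put would argue against nonspecific inhibition. I cannot name a pump from a shift, or rule one out from its absence, because blockade may be incomplete.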